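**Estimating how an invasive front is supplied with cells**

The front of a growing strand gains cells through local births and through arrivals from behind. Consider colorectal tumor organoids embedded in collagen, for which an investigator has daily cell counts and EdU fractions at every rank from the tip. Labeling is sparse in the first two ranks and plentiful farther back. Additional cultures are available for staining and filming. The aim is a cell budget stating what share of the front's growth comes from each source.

Net arrivals equal the change in cell number minus local births, plus any deaths, so the budget depends on placing births correctly. EdU can misplace them. Cells in 3D strands tend to synthesize DNA in the rear and advance during G2, which allows leaders to divide most while labeling least. Two-color FUCCI can obscure the shift because it reports S and G2 together. The effect has not appeared in every laboratory and must be checked in each system.

1. **Separate the phases.** At every rank, score S by EdU, M by phospho-histone H3, G2 by cytoplasmic cyclin B1 without phospho-histone H3, and cycling cells by Ki-67.

2. **Form ratios.** Examine G2/S and M/Ki-67 alongside the raw fractions. Fixed positions and uniform phase durations imply constant ratios, so a tipward increase points to drift. Estimate births from raw mitotic fractions, which include quiescent cells in the denominator.

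3. **Sort G2 by age.** Fix immediately after EdU pulses lasting 15 to 120 minutes. Drift leaves young, labeled G2 cells near the S zone and carries older, unlabeled ones ahead. The youngest class may include late S cells.

4. **Observe living strands.** Measure divisions per cell-hour by position to rule out prolonged mitosis. Align around a hundred tracks on division and average the preceding signed velocities relative to the moving tip. Pooling overcomes random motion and should reveal any advance specific to G2.

5. **Test sufficiency.** Describe each phase fraction by ∂ρ/∂t = D∂²ρ/∂x² − ∂(Vρ)/∂x + entry − exit, where x is distance from the tip. Obtain diffusivity D and velocity V from tracks, adding negative velocity in G2. Derive transitions from phase durations, let mitosis yield two cells, fit position-dependent cycle entry to EdU, and compare predicted with observed mitoses.

For the budget, multiply each frontal rank's division rate by its cell-hours and sum the births. Whether leaders actually outdivide followers depends on the S gradient, drift speed and G2 duration.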